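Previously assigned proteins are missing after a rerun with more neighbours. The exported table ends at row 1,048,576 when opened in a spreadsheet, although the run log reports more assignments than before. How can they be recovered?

Your proteins are almost certainly still in the exported file. Excel and several other spreadsheets stop at 1,048,576 rows, so the rest were not loaded. Do not save from the spreadsheet, as that could overwrite the complete file with the shortened one.

1. Copy the original export and count its lines, using `wc -l assignments.tsv` on Linux or macOS, or `find /c /v "" assignments.tsv` in the Windows Command Prompt. The total should match the log, allowing for a header and any proteins with multiple rows.
2. Search for a missing protein with `grep -Fw "PROTEIN_ID" assignments.tsv`, or `findstr` on Windows.
3. If the file is complete, read it with R, pandas or DuckDB. To stay in Excel, import it through Data, From Text/CSV, and either filter it in Power Query or load it to the Data Model. Import identifiers as text so that they are not converted to dates or numbers.
4. If the file itself stops at the limit, it was probably saved or exported through a spreadsheet format. Export it again as CSV or TSV from the run's output, which should not require reclustering.

Finally, join the complete old and new tables on protein ID, since cluster numbers can change between runs. Only proteins still missing after that need investigating.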